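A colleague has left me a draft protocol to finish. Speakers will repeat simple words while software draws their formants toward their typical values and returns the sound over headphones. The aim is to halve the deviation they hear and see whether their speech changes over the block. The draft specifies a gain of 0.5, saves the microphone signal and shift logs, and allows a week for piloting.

The most useful change I can make is to save the headphone audio and choose the gain from it. Logs would merely repeat our instructions. Because natural deviations are tiny, imperfect tracking and filtering can leave about half of them even at gain 0, so 0.5 will probably be too weak. The evidence is narrow and doesn't cover intermediate gains, which is a good use for the pilot week.

I'll begin at 0 and track both signals with independent offline software, averaging across 40–60% of the vowel. The conversion is c = 1200 × log2(F / baseline median), using each speaker's offline median for that vowel and window. Distance is sqrt(c1² + c2²), and R is that speaker's mean heard distance divided by mean produced distance. Only an R clearly below 0.5 would make me turn the gain up. I'll also view the tracks and include gain 1, which should return roughly 1.

The protocol will report everyone's R and exclude attenuation runs at 1 or above. I'll interpret production against R in stages of about 15 trials, using 95% ellipse areas to distinguish spread from drift.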